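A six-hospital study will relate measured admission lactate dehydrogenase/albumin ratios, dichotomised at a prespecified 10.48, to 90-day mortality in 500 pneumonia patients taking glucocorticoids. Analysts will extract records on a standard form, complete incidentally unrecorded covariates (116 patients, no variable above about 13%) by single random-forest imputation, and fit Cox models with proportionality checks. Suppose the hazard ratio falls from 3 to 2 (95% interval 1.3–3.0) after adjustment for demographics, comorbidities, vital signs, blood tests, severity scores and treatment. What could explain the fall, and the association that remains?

I'll follow the ratio from the patient onwards. Lactate dehydrogenase leaks from injured lung and other tissues, while albumin falls with inflammation, capillary leak and chronic illness. A high ratio therefore picks out people who also tend to have worse vital signs, blood tests and severity scores. Haemolysis in the tube could push a few across the threshold, but sporadic errors would mostly weaken the association.

Next the ratio is split at 10.48. That discards the difference between slightly and enormously raised values, but a prespecified threshold hasn't been tuned to these deaths.

Then it meets the covariates, and I wonder whether imputation could manufacture the result. Single imputation treats predictions as observations, so it can narrow the interval and leave some confounding uncorrected. However, the ratio itself is measured, 384 patients have complete records, and every covariate is at least about 87% observed. The gaps are incidental, and correlated clinical variables help to fill them. Adjustment removed about 0.4 from the log hazard ratio, leaving about 0.7. Errors in a small fraction of the covariate values would have to conceal more confounding than the whole adjustment removed, which I find implausible. A slightly optimistic interval is the likelier cost.

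Finally, the model sets aside whatever the ratio shares with the other predictors. Some treatments, such as ventilation, follow from the injury that the ratio reflects, so adjusting for them can remove real prognostic signal too.

I read the fall from 3 to 2 as mainly overlap with illness severity and comorbidity, perhaps with some adjustment for downstream care. The remainder most likely reflects real prognostic information about tissue injury and depleted reserve that the recorded covariates capture incompletely. A high ratio marks about twice the adjusted hazard of death, although that doesn't show that changing the ratio would change survival.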